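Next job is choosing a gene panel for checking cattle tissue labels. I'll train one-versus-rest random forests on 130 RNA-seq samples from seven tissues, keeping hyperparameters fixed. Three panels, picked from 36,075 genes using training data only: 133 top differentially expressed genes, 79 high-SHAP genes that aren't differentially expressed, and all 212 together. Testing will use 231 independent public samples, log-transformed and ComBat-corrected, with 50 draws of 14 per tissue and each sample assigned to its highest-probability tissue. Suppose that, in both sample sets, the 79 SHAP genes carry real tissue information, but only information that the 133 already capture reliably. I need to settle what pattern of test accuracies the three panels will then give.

I start with what redundancy means for a classifier. If the 79 SHAP genes carry real tissue information, they should classify well above chance alone. If the 133 differentially expressed genes already capture all of it reliably in both datasets, adding the 79 offers nothing new and little opportunity to rescue noisy measurements. The forests will choose different splits, but should reach mostly the same labels.

Could gene number alone drive accuracy? Tissues differ across so many genes that a random panel of a hundred or so expressed genes might do very well. That limits what high accuracy says about my selection method, and size-matched random panels would test it. To change this comparison, though, the extra 79 would have to help simply by being there. With 133 strong markers for seven tissues, the forests should already have ample useful splits, so I expect very little gain from size.

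I also wonder about transfer to the public samples. ComBat can remove real tissue differences when study and tissue are confounded, which could lower accuracy. But all three panels face the same processing, and I am supposing that the information remains reliably captured in the test set, so I have no reason to expect a reversal. The 50 draws reuse the same 231 samples, so a tiny, consistent gap might represent only one or two difficult samples.

I therefore expect the 133-gene and 212-gene panels to give high, nearly identical accuracies, probably within roughly a point or two, given that one sample in a draw of 98 is worth about one point. The 79-gene panel should be well above the 14% chance level, and either somewhat below the others or about level if it covers most of the same information. Good performance from the SHAP genes alone, with no meaningful gain on combining, is the expected pattern, and I would choose the 133 over the 212.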